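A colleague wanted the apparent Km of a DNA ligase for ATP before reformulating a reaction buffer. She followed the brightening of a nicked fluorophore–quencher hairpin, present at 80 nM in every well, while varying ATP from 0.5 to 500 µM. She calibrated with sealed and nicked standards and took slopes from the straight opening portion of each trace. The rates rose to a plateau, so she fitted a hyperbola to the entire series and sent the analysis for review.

Her analysis is appropriate. The concern with wide titrations in this assay arises when the beacon itself is raised to several hundred nanomolar. Its fluorescence may then develop late, producing low apparent rates that distort the fit. In that situation, one concentrates the measurements below the affected range and checks any downturn with a gel.

Here the beacon stayed at 80 nM throughout. The large concentrations belong to ATP, so moving along the series placed no extra demand on the reporter. Straight initial traces and a steady plateau are consistent with that. There is no reason to discard the upper wells or request a second assay, and trimming the series would only weaken her estimate of the maximum rate.

She should retain v = Vmax[ATP]/(Km + [ATP]), inspect the residuals as usual, and quote the confidence interval. The result should be labelled as an apparent Km at 80 nM DNA, since that DNA concentration may not saturate the enzyme. She can then choose an ATP concentration on the plateau for the new buffer.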